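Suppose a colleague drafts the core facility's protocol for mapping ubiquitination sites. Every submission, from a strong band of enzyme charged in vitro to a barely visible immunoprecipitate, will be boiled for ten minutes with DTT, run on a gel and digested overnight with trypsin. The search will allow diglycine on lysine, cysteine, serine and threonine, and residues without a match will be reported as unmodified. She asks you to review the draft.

The draft needs a separate route for scarce samples. Abundant E2 conjugates yield identifiable diglycine on cysteine or serine even after five minutes of boiling and in-gel digestion. However, DTT cleaves thioesters, and serine esters lose ubiquitin during ten minutes at 95 °C or a night at pH 8 and 37 °C. The protocol could therefore erase a site and then call it unmodified.

Remove DTT throughout, using TCEP where reduction is needed. Denature scarce submissions in SDS at room temperature.

Validate the workflow with ubiquitin-charged UbcH5c and its C85S mutant, which supply a thioester and an ester. Compare boiled and unheated portions of standards and sample by blot, and allow boiling only for abundant material whose conjugates do not weaken. Then analyse everything by MS, requiring fragments that place +114.0429 Da on the expected residue in each standard.

If the standards fail, troubleshoot preparation. If only the submission fails, compare a three-hour Arg-C Ultra and Lys-C digest at pH 5 and 37 °C, whose benefit for diglycine is unproven. Change "unmodified" to "not detected" in the report template.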